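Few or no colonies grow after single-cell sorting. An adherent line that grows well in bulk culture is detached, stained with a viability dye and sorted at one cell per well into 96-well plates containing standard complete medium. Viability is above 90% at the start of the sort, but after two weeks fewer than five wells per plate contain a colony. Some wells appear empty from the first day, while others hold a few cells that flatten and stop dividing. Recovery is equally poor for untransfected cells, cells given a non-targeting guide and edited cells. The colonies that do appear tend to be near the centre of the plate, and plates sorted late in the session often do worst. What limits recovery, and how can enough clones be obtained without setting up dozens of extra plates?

The likeliest limit is that isolated cells lack their neighbours' survival signals, compounded by sorting stress and evaporation. The controls clear the editing. Flattened cells suggest stress-induced arrest, central colonies suggest drying at the edges, and poor late plates suggest too long in suspension or alkaline medium.

Sort into 150 to 200 µl of 50% conditioned medium with 20% total serum. Collect it from subconfluent cultures after 24 to 48 hours and filter at 0.22 µm. Fill the outer wells with PBS and leave the plates largely undisturbed for a week.

Use a 100 µm nozzle at about 20 psi, detach fresh batches every 30 minutes, add 10 to 25 mM HEPES and incubate each plate immediately. Empty wells may be missed deposits, so check alignment on a lid, including the corners, and count sorted fluorescent beads under the microscope.

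First run a parental pilot comparing standard medium, conditioned medium and conditioned medium with 10 µM Y-27632, which helps some lines. Include limiting dilution at 0.5 cells per well, since better recovery per seeded cell implicates the sorter. At 25% recovery, four 60-well plates give 60 clones.

If recovery stays poor, seed a few hundred cells per 10 cm dish and pick colonies with cloning rings, recloning any with mixed genotypes.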